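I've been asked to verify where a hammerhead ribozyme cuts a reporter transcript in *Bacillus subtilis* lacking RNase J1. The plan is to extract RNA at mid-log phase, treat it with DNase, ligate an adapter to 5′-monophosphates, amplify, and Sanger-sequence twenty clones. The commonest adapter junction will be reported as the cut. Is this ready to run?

Most people would worry about J1 chewing away the downstream fragment, but this strain has none. What bothers me is that one enzyme decides which molecules I get to see. A tool that needs a particular chemical group passes silently over anything built differently. Sugar analysts meet this in zebrafish eggs, where a galactose attached to another galactose resists the usual galactosidase and gets scored as missing.

My overlooked form would be the product itself, since a hammerhead leaves a 5′-hydroxyl. Any junction I clone must come from some other end, and I could report that as the cut.

In this background, hydroxyl ends made by glmS and EndoA lose two nucleotides to an unidentified activity, which leaves a monophosphate on the third, +3. Further trimming sometimes follows. I can only suspect that hammerhead products behave likewise, so I won't just subtract two. I'll split the RNA, treat half with polynucleotide kinase and ATP, and ligate both halves. A junction gained with kinase should mark the real cut, and an untreated junction 2 nt downstream would support trimming.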